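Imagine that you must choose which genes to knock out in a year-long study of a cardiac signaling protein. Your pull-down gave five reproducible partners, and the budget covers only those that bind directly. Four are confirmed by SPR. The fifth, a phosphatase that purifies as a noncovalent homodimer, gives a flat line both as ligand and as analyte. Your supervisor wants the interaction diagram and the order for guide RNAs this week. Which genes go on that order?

Break the phosphatase dimer apart on the chip and offer it the bait again before you order anything. Those two flat lines share a blind spot. A bait that docks on the subunit interface can capture loose subunits in lysate, yet find almost nowhere to bind in concentrated, assembled protein. Omit that gene now, and your year's work may be missing a direct partner.

Here is the procedure. If you can, first run untreated lysate through a sizing column and use mass spectrometry to see whether any phosphatase travels as monomer. Next, amine-couple the purified dimer, keeping activation light and density low, because you want just one subunit fastened down. Record how much went on. Confirm the intact negatives in both directions, covering roughly 0.05 to 25 micromolar, with no acid regeneration.

Then give the phosphatase thirty to sixty seconds of 10 millimolar glycine and go back to running buffer. Step from pH 3 toward pH 2, and use the mildest condition that succeeds. How do you recognize success? SPR reports mass, so the immobilized signal should settle at one over the number of subunits. A dimer halves. If you lose less, suspect incomplete separation, extra tethers, or dimers that parted during coupling.

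Now repeat the bait injections. Assuming one site per subunit, the maximum response is the remaining signal times bait mass divided by subunit mass.

Acid can make proteins sticky, so unrelated analytes must ignore this surface, and bait must ignore another acid-treated protein. For independent evidence, immobilize bait and screen phosphatase peptides of fifteen to twenty residues, from within and beyond the interface, at 20 micromolar before titrating.

Specific binding that tracks concentration puts five genes on your order. A negative on verified monomer leaves four. Unverified dissociation or irreversible unfolding leaves the fifth undecided. We have little evidence about how common such partners are, and native folding and cellular function still need their own tests.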